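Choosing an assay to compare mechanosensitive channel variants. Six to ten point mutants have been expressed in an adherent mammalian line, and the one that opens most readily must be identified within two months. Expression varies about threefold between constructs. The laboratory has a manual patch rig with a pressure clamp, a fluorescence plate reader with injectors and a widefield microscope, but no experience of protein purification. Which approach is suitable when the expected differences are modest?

Use cell-attached patch recording with the pressure clamp, and rank the mutants by half-activation pressure (P50). Normalizing each patch to its own saturating current largely removes the expression differences.

1. Spend two weeks establishing wild-type variability and background currents in untransfected cells. A PIEZO1 knockout host helps if background is substantial.
2. Zero the membrane potential with a high-potassium bath and keep pipettes closely matched, around 2 to 2.5 MΩ, because patch geometry determines tension.
3. At a fixed voltage, such as -80 mV for a cation channel, apply 300 ms suction steps in 5 to 10 mmHg increments, 10 seconds apart, until saturation. Fit each patch with a Boltzmann curve. With an MscL-like channel, early runs can give small, flickery responses that hide differences between variants, possibly because the cytoskeleton resists stretch. Repeat until larger, cleaner responses close sharply on release, rank on those alone, and check a few excised patches for agreement. Repetition may not suit inactivating or tether-gated channels.
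4. Over four weeks, collect 10 to 15 patches per construct across three transfections, blinded and interleaved with wild type.
5. Retest the best two or three on fresh transfections, since a narrow winner may be lucky.

If the finalists remain close, imaging patch curvature allows pressure to be converted to tension, provided the rig's optics resolve the dome. If currents never saturate, compare pressures giving the same open probability in patches with countable channels.

A plate reader calcium assay with hypotonic stimulation is better for screening dozens of calcium-permeable variants for large effects, but here expression differences would probably dominate. Liposome reconstitution would take too long to learn.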